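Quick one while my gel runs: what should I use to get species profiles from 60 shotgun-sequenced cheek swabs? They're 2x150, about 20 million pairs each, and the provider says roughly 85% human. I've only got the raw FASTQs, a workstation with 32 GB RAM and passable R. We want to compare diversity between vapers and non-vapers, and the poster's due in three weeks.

I'd use Sylph with its prebuilt GTDB database, which is fast and fits in 32 GB. You should have about 3 million non-human pairs per swab, enough for common and moderately rare species.

1. Trim with fastp, using --detect_adapter_for_pe and a minimum length of 50.
2. Remove human reads with Hostile, using its default settings and T2T-CHM13 index for every swab, and record the pairs remaining.
3. Compare those counts between groups. If vapers shed more human cells, they could look less diverse simply through having fewer bacterial reads.
4. Subsample to a common non-human depth that keeps most swabs, perhaps 1 million pairs, using seqtk with the same seed for both mates.
5. Run sylph profile, then add names and merge the results with sylph-tax.
6. In R, use vegan for Shannon diversity, richness and a Bray-Curtis PCoA. Test diversity with linear models and composition with adonis2, including smoking, age and batch if known, and check dispersion with betadisper.

Stricter host filtering can sharply lower Sylph's species counts in host-rich samples, as rare species drop out. If time allows, refilter with Bowtie2 --very-sensitive-local, aligning mates unpaired, and check that any diversity difference between groups holds.

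MetaPhlAn 4 is a good alternative for matching published oral studies, but it's slower and recent databases can be tight on your RAM.

Try two samples end to end first, then allow a few days and about 500 GB of disk for the rest. Ask the provider now for any blank controls so you can flag contaminants before making the poster.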